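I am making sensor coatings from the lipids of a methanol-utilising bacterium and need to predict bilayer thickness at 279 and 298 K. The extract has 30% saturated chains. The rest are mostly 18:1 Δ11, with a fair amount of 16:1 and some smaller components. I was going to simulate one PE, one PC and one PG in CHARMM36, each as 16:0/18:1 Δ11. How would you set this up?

An extract's fluidity depends on its whole chain population, including the minor members. Your model loses that variety and raises saturation to 50%, risking an overly thick, ordered bilayer at 279 K. Within each headgroup, use 60% palmitoyl-oleoyl and 40% dioleoyl lipid. This restores 30% saturation, while oleoyl's Δ9 bond, being more central than Δ11, disrupts packing and can offset the missing chains. The swap has not worked uniformly elsewhere, so check thickness, area and order against your full composition at several temperatures, with microsecond replicates at the coldest.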